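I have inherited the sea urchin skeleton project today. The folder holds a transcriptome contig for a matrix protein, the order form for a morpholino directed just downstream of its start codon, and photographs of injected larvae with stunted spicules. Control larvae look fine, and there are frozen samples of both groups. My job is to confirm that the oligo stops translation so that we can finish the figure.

Most people would begin with a GFP reporter, but an intronless construct cannot reveal disturbed splicing. I need the target's genomic position. Across an exon junction, a dozen or so consecutive paired bases might leave the intron in, though evidence is sparse. Inside an internal exon, binding could remove that exon, even over the start codon. I'll run RT-PCR from the flanking exons on DNase-treated RNA from stunted and control larvae, including reactions without reverse transcriptase. Then I'll sequence any longer or shorter product before naming a mechanism.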